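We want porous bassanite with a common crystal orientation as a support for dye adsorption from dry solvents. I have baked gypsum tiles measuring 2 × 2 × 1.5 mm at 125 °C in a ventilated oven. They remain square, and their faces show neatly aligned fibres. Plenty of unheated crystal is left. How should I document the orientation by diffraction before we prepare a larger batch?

Aligned fibres form where water leaves gypsum easily, allowing conversion in the solid state. Deeper down, water apparently pools in cavities even in a ventilated oven, dissolving gypsum and depositing bassanite in all directions. Your tiles are therefore probably random beneath their orderly faces. For oriented particles, reduce the size before baking.

1. Crush fresh gypsum to micrometre grains and collect what passes a 35 µm sieve. Reserve some whole tiles for comparison.
2. Weigh both portions, bake them in open dishes for an hour at 130 °C, and reweigh. Percentage loss divided by 15.7 estimates conversion. A loss near 20.9% means soluble anhydrite, which quickly returns to bassanite in air. Keep the products under dry nitrogen.
3. Deposit the fines from absolute ethanol on carbon-coated TEM grids. Promptly record diffraction from several grains, moving around each because one pattern covers only a few hundred nanometres. Porous grains that started as single crystals and still give single-crystal spots support retained orientation.
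4. Keep exposure below roughly 3,000 electrons/Å² and watch for damage. Disappearance of weak h0l spots with odd l signals insoluble anhydrite. Index any new rings, which could be CaO.
5. Turn a baked tile through 360° in 5° steps, using Mo-Kα radiation and an area detector, and calculate pole figures. Continuous rings and featureless figures mean that it fails your requirement.
6. Warm a fresh tile at 100 °C for 30 minutes and view it in transmitted light while it is still transparent. Cavities and jumbled fibres support the trapped-water explanation.

Report your cell setting. The gypsum chains expected to become the bassanite c-axis follow [101] in I2/a or I2/c, and [100] in C2/c. Confirming this requires indexing the parent too.

The thickest tile that stays oriented is unknown. Before scaling up, measure progressively thinner ones with a single technique.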